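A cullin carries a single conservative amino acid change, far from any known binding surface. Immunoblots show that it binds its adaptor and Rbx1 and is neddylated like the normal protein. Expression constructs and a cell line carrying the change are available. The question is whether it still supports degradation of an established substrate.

Degradation depends on how much ligase assembles, how well it captures substrate, and how efficiently it transfers ubiquitin. These blots address assembly, yet limited evidence indicates that even mild cullin changes can weaken capture. Neutrality therefore needs two further tests.

First, equalize substrate by brief proteasome inhibition, pull down the adaptor, and compare substrate per adaptor with vector, wild type and variant. Second, deplete cullin and adaptor separately in the carrier and several wild-type lines. If effective depletion raises substrate only in the wild-type lines, the carrier's pathway is probably already inactive.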